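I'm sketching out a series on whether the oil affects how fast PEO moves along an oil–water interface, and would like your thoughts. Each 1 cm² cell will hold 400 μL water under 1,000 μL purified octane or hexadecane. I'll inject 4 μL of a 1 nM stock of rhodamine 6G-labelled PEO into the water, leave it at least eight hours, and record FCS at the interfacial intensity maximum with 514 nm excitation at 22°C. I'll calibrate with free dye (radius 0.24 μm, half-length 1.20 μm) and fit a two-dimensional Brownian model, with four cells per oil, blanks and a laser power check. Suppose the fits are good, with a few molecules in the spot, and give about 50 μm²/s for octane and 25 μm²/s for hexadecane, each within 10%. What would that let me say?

My first question is whether the signal really comes from the interface. The injection supplies 4 fmol, or about 2.4 billion molecules. If all adsorb over 1 cm², I get roughly 24 per μm², or four in the spot, which matches the observation. If all stayed in the water, the 10 pM solution would put only about 0.002 molecules in the focal volume. Bulk polymer or a trace of free dye therefore cannot plausibly explain the signal. The layer is also dilute, so modest differences in adsorption should not produce different crowding.

Could the oils change the optics? Their refractive indices differ, but a false twofold change in diffusion coefficient needs a roughly 40% change in beam radius. With indices of about 1.40 and 1.43, and the focus at the interfacial maximum, that is implausible. The transit times, roughly 0.3 and 0.6 ms, are comfortably measurable, and the power check covers bleaching and saturation.

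I also wonder whether hexadecane is too near freezing, but it melts at about 18°C and should be liquid against clean water at 22°C. Its viscosity is roughly 3.3 mPa·s, against 0.53 for octane and 0.95 for water. If drag followed the sum of the oil and water viscosities, I would expect about a threefold slowdown, while a chain feeling only water would show none. Twofold falls sensibly between these.

I could therefore say that the oil does affect the lateral motion of this labelled PEO: at dilute coverage it diffuses about twice as fast at the octane interface, with a ratio of roughly 2.0 ± 0.3. That is consistent with drag from both liquids, with a much weaker dependence than inverse oil viscosity alone. Two oils cannot separate viscosity from changes in chain conformation or immersion, so I would add intermediate alkanes before claiming a scaling law.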